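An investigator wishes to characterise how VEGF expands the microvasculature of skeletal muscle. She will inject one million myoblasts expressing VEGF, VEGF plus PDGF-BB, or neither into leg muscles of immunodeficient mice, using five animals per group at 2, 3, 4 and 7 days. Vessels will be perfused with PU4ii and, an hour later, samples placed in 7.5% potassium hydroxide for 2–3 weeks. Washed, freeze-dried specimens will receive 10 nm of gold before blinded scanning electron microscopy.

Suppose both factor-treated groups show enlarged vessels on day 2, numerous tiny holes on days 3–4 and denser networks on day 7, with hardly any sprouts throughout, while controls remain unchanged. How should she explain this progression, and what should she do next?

Let's follow the sample. Resin fills only lumens and hydroxide removes the tissue, so we lose any solid sprout tips. Could sprouting secretly dominate? Sprouts develop lumens close behind their tips, so enough to build this network should leave many tapered stubs on days 3–4. We see hardly any, and sprouting would not readily explain the holes.

Could processing make those holes? Trapped blood cells or bubbles can leave voids, and hydroxide could etch poorly cured resin. However, these would have to spare both the controls and the equally enlarged day 2 vessels, which is unlikely. Washing and freeze-drying might crack casts or snap fine branches, but would hardly produce smooth perforations on schedule, and 10 nm of gold is far too thin to hide micrometre-scale features.

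We should therefore read this as growth mainly by intussusception, with or without PDGF-BB: vessels enlarge, tissue pillars cross their lumens and appear as holes, and the pillars merge to split the vessels. Next, she should quantify diameters and pillar density, then examine intact day 3–4 muscle by confocal or serial-section electron microscopy to confirm endothelial pillars and measure any minor contribution from lumenless sprouts.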